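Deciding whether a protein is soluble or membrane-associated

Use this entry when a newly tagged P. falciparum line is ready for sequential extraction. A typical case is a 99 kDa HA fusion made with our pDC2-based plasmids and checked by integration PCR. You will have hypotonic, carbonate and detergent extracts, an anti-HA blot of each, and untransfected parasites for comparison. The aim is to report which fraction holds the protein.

1. Check whether the plasmid's Cas9 carries HA. It can linger, giving a 168 kDa band and a presumed 95 kDa fragment whose solubility you might report by mistake.
2. If so, also extract stage-matched parasites whose only HA protein is that Cas9, because untransfected parasites cannot show these bands.
3. Require the 168 kDa band in this control, since how often Cas9 persists is unknown.
4. Run long gels and score only bands missing from both controls, as shared bands are probably Cas9. Resolve overlap with a target-specific antibody.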